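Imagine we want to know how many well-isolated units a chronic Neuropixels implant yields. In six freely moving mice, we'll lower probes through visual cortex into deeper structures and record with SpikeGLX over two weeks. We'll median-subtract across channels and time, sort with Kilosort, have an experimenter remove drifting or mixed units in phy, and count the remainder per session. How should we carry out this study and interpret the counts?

Following a spike from neuron to tally, the first loss is at the probe, where distant, silent or unselected-bank neurons go unrecorded. That is part of what yield means, so fix the channel map and session length. Median subtraction then removes offsets and shared noise. It could erase spikes spanning most channels, but real ones occupy a small fraction, so that loss should be negligible.

Kilosort can split one neuron or merge two, particularly with motion. Your curation removes mixtures and drifting units, but clean duplicates can survive, so check neighbouring clusters' waveforms and cross-correlograms. I'd expect this to adjust the counts modestly. Finally, the same neuron can appear on many days, which is harmless for per-session yield provided you don't sum sessions as distinct cells.

Your plan is sound. Keep sorter settings constant, and set curation criteria beforehand for refractory violations, amplitude cutoff and presence through the session. Record the numbers before and after curation, and assign channels to regions histologically. Report each mouse's counts against days since implantation, both in total and per channel in each region. These measure usable single-unit yield under your pipeline, and they should not be read as neuronal density or as evidence that the same cells persisted.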